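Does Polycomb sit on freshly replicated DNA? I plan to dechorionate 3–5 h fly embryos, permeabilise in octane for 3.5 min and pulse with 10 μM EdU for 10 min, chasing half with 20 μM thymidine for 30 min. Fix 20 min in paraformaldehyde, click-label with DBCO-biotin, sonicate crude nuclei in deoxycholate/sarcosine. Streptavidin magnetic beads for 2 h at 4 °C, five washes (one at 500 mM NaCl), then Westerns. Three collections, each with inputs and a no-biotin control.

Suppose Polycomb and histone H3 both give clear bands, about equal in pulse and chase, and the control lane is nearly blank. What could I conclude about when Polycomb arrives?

The interpretation depends on biotin being attached only to EdU-containing DNA. Dechorionation and brief octane treatment admit the label, and although they can stress embryos, they would mainly reduce incorporation. EdU places a terminal alkyne in new DNA. Thymidine competes with residual EdU, though an incomplete chase could blur the timing. Paraformaldehyde crosslinks proteins to DNA and to each other, while leaving some cysteine thiols available.

The decisive problem is DBCO-biotin. DBCO is itself a strained alkyne and reacts with azides, so it will not click to EdU, with or without copper. It does, however, add slowly to free thiols. That side reaction is normally background, but here there is no intended reaction to outweigh it. Polycomb, fly H3 and the many proteins crosslinked to them offer cysteines, so chromatin can become biotinylated regardless of when it replicated. DBCO's hydrophobicity may add some noncovalent sticking.

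Sonication in deoxycholate and sarcosine then solubilises this tagged chromatin, and streptavidin captures it. Five washes, even with 500 mM salt, will not remove covalently biotinylated material. Two hours with the beads could also allow direct adsorption of chromatin, but the nearly blank control shows that this is minor. That control omits the very reagent causing the trouble, so it cannot establish dependence on EdU. Equal pulse and chase bands are exactly what labelling of bulk chromatin predicts, and H3 provides no reassurance because it is present throughout.

Nothing can therefore be concluded about when Polycomb arrives, since the bands most likely reflect EdU-independent biotinylation. The experiment needs biotin-azide with copper(II), ascorbate and a ligand such as THPTA. It should include a no-EdU sample taken through the complete click reaction, and a PCNA blot, which should be strong in the pulse and fall in the chase. Only then would equal Polycomb signals, relative to H3, support its presence within roughly ten minutes of replication.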